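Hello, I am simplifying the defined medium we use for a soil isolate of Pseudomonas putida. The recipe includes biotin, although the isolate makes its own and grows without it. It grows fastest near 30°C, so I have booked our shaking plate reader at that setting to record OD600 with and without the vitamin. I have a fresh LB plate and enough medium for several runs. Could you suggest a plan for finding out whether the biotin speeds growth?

Run the comparison below, at and above your isolate's optimum, for example at 22, 30 and 35°C. A vitamin that cells can make may help at one temperature and do nothing at the optimum, because costly synthesis need not limit growth rate. In Staphylococcus aureus, biotin can help at 30°C yet give no detectable gain at 37°C. Results from different labs are mixed, and your species may respond elsewhere, so let your own pilot decide.

Remove trace biotin from the medium with streptavidin. Wash an overnight culture, dilute it to OD600 0.0001, and grow it with no biotin or 4 nM biotin at each temperature. Read every 15 minutes, allowing time for the slowest culture. Fit ln(blank-corrected OD) against time during exponential growth, and calculate doubling time as ln2/slope.

If you have a biotin synthesis mutant, check that it grows only when supplemented. Repeat the pilot with independent cultures, and report the temperature and medium with each value. Matching curves at 30°C would justify dropping biotin only for work at 30°C.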